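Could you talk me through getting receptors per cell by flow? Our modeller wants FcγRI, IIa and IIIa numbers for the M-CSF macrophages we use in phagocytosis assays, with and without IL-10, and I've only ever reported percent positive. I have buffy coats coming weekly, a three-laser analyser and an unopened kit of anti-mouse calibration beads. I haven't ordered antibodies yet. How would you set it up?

I'd stain each receptor in its own tube with a saturating mouse PE conjugate, and run your beads with the same antibody to convert fluorescence into antibody binding capacity (ABC). Check the kit before ordering. Capture beads such as Quantum Simply Cellular suit this approach, whereas QIFIKIT needs unlabelled primaries and its FITC secondary.

Order clones 10.1 for FcγRI, IV.3 for FcγRIIa and 3G8 for FcγRIIIa, plus matched isotypes, a violet viability dye and unlabelled aglycosylated (N297Q) 2B6 to block IIb. Avoid pan-CD32 clones, which count IIb in full. 3G8 recognises IIIb too, but macrophages essentially lack it.

- Grow monocytes in 50 ng/mL M-CSF for six days, then with or without 20 ng/mL IL-10 for 24 to 48 hours, or match your phagocytosis protocol if it differs. Avoid human serum, whose IgG occupies FcγRI.
- Lift with cold PBS and 2 to 5 mM EDTA. Low-attachment plates make this much gentler.
- Spend the first buffy coat titrating, from about 0.3 to 20 µg/mL, on IL-10-treated cells and the top bead. Choose a concentration where doubling adds under 10%.
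- Pre-block the cells in every IIa tube with 10 µg/mL 2B6 for 15 minutes on ice, and leave it in. Saturating IV.3 can also bind IIb, which IL-10 can raise. How much this adds is uncertain, so compare blocked and unblocked cells in both conditions at first.
- Stain 100,000 cells in 100 µL PBS with BSA and azide for 30 to 45 minutes on ice, then wash twice. An Fc block such as Human TruStain FcX can go on first, but test each clone with and without it, since blockers can mask your targets.
- Acquire 10,000 live singlets and the beads at identical PE settings, with a separate curve for each antibody. Check that your brightest cells fall within the bead range.
- Convert medians to ABC, then subtract each condition's own PE-free background, since IL-10 can change autofluorescence. Use isotypes only to flag stickiness.

Run five or six donors with paired conditions, and give the modeller individual values plus cell diameters, so they can calculate density. Tell them that bivalent binding means ABC can undercount receptors by up to twofold, so fold changes are firmer than absolute numbers.

If the capture beads won't saturate or give poor curves, switch to Quantibrite PE beads with 1:1 PE conjugates. Those also make a good independent check.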